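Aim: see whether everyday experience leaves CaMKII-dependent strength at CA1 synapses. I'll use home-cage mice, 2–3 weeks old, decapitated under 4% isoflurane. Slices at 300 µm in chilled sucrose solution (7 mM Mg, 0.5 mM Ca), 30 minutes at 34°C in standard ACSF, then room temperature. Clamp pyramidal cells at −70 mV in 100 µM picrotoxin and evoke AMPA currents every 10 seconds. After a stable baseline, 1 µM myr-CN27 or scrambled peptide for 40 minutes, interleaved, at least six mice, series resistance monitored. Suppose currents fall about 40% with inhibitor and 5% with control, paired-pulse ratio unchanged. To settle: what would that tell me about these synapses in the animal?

If I imagine this result misleading me, the step I'd suspect is slicing, because both peptide groups go through it. Cutting depolarises cells and releases glutamate, and any resulting potentiation would be reversed by the inhibitor while every control looked fine.

How much would that take? The control-corrected fall is about 37%, since 0.60 divided by 0.95 is 0.63. To explain all of it, preparation would have to potentiate the sampled synapses by nearly 60% on average and keep them there for hours. Yet cold, 7 mM magnesium and 0.5 mM calcium all suppress release and NMDA receptor calcium entry, and sucrose substitution limits depolarisation. Rewarming in standard ACSF is less protected, but it supplies no organised induction stimulus, and slices made this way normally retain plenty of capacity for LTP. A small contribution is possible, but I think a dominant one is unlikely. Cutting and recovering a subset in APV, then washing it out, would test that directly.

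I also wonder whether the peptide could depress transmission nonspecifically. The scrambled peptide, provided it is also myristoylated, covers general membrane effects, and the unchanged paired-pulse ratio argues against reduced release. A sequence-specific off-target action remains possible, but at 1 µM, CaMKII is much the likelier target.

So I'd read the result as good evidence that roughly 35–40% of evoked AMPA transmission at these synapses depends on ongoing CaMKII function, probably postsynaptic and most likely established in the animal. The peptide can interfere with both kinase activity and GluN2B binding, so I wouldn't choose between those mechanisms. The finding would fit a trace left by everyday experience, although at two to three weeks spontaneous developmental activity could also supply it. Attributing it specifically to experience would require varying what the mice experience.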